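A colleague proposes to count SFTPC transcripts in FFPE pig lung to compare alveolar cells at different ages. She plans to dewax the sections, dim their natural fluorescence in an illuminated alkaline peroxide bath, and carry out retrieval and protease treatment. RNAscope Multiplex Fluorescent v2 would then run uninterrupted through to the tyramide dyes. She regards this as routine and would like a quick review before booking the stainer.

One step should move. The bath currently precedes probe hybridization, and bleaching at that point makes RNAscope staining worse. The case against it is only anecdotal, with no confirmed mechanism, but a pause later in the run costs little.

She should hybridize, finish all three AMP steps and give the slides a brief PBS rinse. They then go flat into a clear dish of 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, on a white lightbox for 30 minutes. Thorough rinses in sterile deionized water and wash buffer follow. HRP and fluorophores come last, so no dye meets the bleach.

That sequence produces countable spots in human kidney tumors, but whether it transfers to pig lung needs checking. She can compare early, late and no bleaching on adjacent sections, using pig POLR2A and dapB with identical imaging and analysis. A timing passes if it lowers background, leaves dapB clean and preserves POLR2A minus dapB. If both pass, either will do. Until then, she should book the run with a pause after AMP3.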